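If you simulated ions for a living, you might take it for granted that one charge correction would do for both magnesium and calcium. But the customary value can leave calcium too loosely bound, probably because real calcium holds on to more charge beside oxygen. You would credit a protein with preferring magnesium when you had simply weakened its rival.

Now picture a plant scientist injecting leaves with enzymes that dissolve cell walls. Some work best in acid, others in alkali. Put them all in one buffer, and a powerful enzyme may do almost nothing. In each case, one contestant looks good because the other is working under the wrong conditions.

Let's take that into the culture room.

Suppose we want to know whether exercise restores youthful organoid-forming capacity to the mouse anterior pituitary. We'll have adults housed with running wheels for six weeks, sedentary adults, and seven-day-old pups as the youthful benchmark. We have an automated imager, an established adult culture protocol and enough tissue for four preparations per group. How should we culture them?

Look at the benchmark. It comes from a different stage of life than the protocol does, and a reference measured away from its optimum reads too low. Medium is our buffer, and the pups are our calcium. Adult medium suppresses their organoid formation, perhaps because they already make several of its ingredients. Even a slight gain in the runners could then look like complete rejuvenation.

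So divide every preparation between two media, at ten thousand cells per dome. One is complete. The other keeps the base and just four factors: RSPO1, EGF, p38 inhibitor and cholera toxin. That leaner mixture lifts neonatal yield enormously, with no detectable change in ordinary adults. We don't know how runners' cells respond, so check that both adult groups keep their yield. If they do, measure the runners against the pups in the reduced medium.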